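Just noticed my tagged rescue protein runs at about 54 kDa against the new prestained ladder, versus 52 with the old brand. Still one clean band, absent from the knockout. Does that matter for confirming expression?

No, that doesn't matter. One clean band at about the expected size, absent from the knockout, confirms expression. The dyes on prestained markers alter their migration, and brands are calibrated differently, so a 2 kDa difference is routine.

Note the new ladder in your records, label the blot using the manufacturer's sizes for your gel and buffer system, and carry on.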